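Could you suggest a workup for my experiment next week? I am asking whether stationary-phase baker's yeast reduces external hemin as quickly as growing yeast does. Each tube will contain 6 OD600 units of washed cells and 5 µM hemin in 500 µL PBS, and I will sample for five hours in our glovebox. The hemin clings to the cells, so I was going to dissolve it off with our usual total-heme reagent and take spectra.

Check that bottle first, because total-heme reagent commonly contains 40% pyridine. Put straight onto yeast, it drives the 557 nm ferrous peak upward, and you would credit your cultures with reduction that happened during the workup. Leakage from damaged cells is the likely explanation, though it is unproven. At 10–20% the signal holds fairly well, even with NaOH present.

Use fresh, oxygen-free solutions without ferricyanide, and proceed as follows.

1. Resuspend the drained pellet in 600 µL of 10% pyridine in 0.2 M NaOH. Allow just 1–2 minutes, with no beads or sonication.
2. Spin at top speed straight away and move 500 µL of supernatant to a clean tube.
3. Now that the yeast are gone, add 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH to reach 20%.
4. Seal 900 µL in a cuvette and take four spectra within 15 minutes. They should match.
5. Add dithionite, and express the earlier A557 as a percentage of the new one.

Compare growth phases by their five-hour slopes, since some heme can look reduced from the outset.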